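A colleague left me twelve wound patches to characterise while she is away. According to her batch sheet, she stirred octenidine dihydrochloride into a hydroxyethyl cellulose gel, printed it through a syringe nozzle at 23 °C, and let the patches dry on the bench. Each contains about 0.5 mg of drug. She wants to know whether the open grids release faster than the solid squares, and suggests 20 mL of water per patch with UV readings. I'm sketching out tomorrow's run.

Go ahead in water, as she suggests. I would reach for a surfactant if the octenidine had been through a melt at something like 220 °C, since that can leave it poorly soluble and make release into water misleadingly low. These patches were printed at 23 °C and dried on the bench. The drug has had no such heating, so the ordinary salt's solubility applies and there is no reason to prepare heated powder or Tween.

For a threefold sink margin, I need a solubility of 3 × 0.5 mg / 20 mL, or 0.075 mg/mL, which the salt comfortably exceeds. I'll weigh the patches, shake them at 37 °C and 100 rpm, and swap 1 mL for warm water at each reading. Cellulose gels can release quickly, so several readings belong in the first hour.

I'll measure at 280 nm against standards in water, with dried drug-free gel as the blank. After adding back the drug removed in earlier samples and dividing by measured content, I can compare grids and squares directly.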